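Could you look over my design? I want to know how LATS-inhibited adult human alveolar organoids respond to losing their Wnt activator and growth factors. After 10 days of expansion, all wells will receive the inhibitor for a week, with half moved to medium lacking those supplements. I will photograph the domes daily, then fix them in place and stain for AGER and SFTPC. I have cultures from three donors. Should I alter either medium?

Leave both as they are. Removing the supplements becomes a drawback when the aim is to grow plenty of material and harvest living single cells, since it curtails growth and AGER can be induced without it. Your question is what their removal does, which makes withdrawal the experimental variable. You are also fixing in place, so nothing depends on cells surviving a digestion.

Split each donor's culture between the two arms at equal seeding density. Photograph them before the switch to establish starting sizes, and rinse both arms alike so that carryover is reduced without introducing a handling difference. Match the inhibitor concentration and solvent, and feed both on the same schedule, every 2–4 days.

Expect the supplemented organoids to keep enlarging and to contain both AGER-positive and SFTPC-positive cells. Those without supplements will be small and vacuolated, with strong AT1 markers and no SFTPC staining. Those differences are the response you are measuring.

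Use identical imaging settings, compare the arms within each donor, and run the experiment as designed.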